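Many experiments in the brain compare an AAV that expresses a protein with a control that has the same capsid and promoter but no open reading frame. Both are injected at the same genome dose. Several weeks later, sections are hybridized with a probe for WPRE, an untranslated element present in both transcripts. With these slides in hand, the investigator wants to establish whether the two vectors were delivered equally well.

A quick density comparison can wrongly label the control as underdosed. Coding transcripts fill cells, whereas non-coding transcripts tend to form faint puncta, probably through nuclear retention or faster decay. Expect this even when the control dose is higher and the protein kills neurons. The evidence is limited, so confirm the pattern at high magnification.

Judge delivery by outlining the territory containing labeled cells, puncta included, across serial sections. Divide its area within the target by total target area. For quantitative confirmation, measure tissue vector DNA before degeneration begins.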